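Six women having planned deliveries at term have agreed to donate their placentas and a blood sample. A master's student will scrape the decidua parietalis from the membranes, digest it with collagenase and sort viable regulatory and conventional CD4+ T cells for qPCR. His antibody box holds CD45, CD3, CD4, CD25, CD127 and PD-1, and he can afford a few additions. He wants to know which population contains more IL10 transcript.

**1. Most people would start with a CD25-high CD127-low Treg gate. Where does that fall short?**

It works for the blood samples. In decidua, some Tregs carry CD127, so he would measure IL10 in a selected part of the population. He should buy a CD26 antibody and sort decidual Tregs as CD25-high CD26-low, placing no condition on CD127.

**2. Which decidual cells belong in the comparison tube?**

He should take CD25-low/intermediate cells, separated from the Treg gate by a gap. Most will be CD26-positive. PD-1-high cells stay in, because those lacking FOXP3 look more like conventional effectors than a regulatory subset. Removing them could make a shared activation transcript appear specific to Tregs.

**3. How can he tell whether these gates work for him?**

Labs disagree and the supporting data are sparse, so he should fix surface-stained spare cells from several donors and stain for FOXP3 and Helios. Dividing the double-positive cells in a gate by all cells in that gate gives purity. Dividing them by all double-positive CD4+ cells gives recovery. He needs both, because a pure gate can still miss many Tregs.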